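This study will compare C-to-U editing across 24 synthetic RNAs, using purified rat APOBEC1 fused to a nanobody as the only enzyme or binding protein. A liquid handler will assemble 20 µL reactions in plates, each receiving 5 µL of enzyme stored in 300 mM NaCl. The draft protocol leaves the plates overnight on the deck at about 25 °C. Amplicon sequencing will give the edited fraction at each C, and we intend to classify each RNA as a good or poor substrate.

Substrates will be classified only under conditions shown to support editing. Purified rat APOBEC1 fusions without cofactors can lose all Sanger-detectable activity at either 25 °C or 75 mM NaCl. The draft meets both, because the enzyme alone contributes 300 × 5/20 = 75 mM. Good substrates could therefore score as poor, and deeper sequencing would not restore the lost activity.

We will exchange the enzyme into low-salt buffer shortly before use, set total NaCl to about 20 mM and incubate sealed plates overnight at 37 °C.

These limits rest on one construct and one RNA, and results differ between laboratories. The first run will therefore include a known substrate in duplicate at 20, 75 and 150 mM NaCl at 37 °C, and at 20 mM at 25 °C.

Editing will be calculated as T/(C + T), minus the matching no-enzyme value. Deck incubation will be allowed only if the cooler wells edit adequately. If the known substrate fails even when warm and in low salt, we will withhold classification and examine the protein, RNA and primers.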